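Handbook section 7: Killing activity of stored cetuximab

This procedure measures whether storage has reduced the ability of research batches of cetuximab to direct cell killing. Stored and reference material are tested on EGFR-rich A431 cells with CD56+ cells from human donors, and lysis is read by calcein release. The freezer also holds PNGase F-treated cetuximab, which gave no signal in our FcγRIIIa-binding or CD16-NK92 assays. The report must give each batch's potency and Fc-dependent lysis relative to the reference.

Most people would first run the PNGase F-treated antibody at one high dose and subtract it as background. However, primary NK cells can be around a hundred times more sensitive than NK92 cells, and may kill targets coated with deglycosylated antibody. Treat it as a weakened antibody.

1. Rest isolated CD56+ cells overnight, then use five per target for three hours. They give more consistent lysis than unfractionated mononuclear cells.
2. Titrate the reference, stored and deglycosylated antibodies identically within each donor, in tenfold steps from 0.0001 to 1,000 ng/ml. One dose cannot reveal a displaced curve. Allow for the control lying roughly 200-fold to the right and reaching about 40% of reference lysis at the top dose. These guides come from trastuzumab, so measure them afresh for cetuximab.
3. Include effectors plus targets without antibody, because this is the baseline. F(ab')2 fragments or CD16 blockade test Fc dependence, and antibody-treated targets alone reveal direct effects.
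4. Calculate specific lysis as 100 × (sample − spontaneous release)/(maximum − spontaneous release), then subtract baseline lysis from every curve. Subtracting the deglycosylated value would remove real killing and could turn low-dose results negative.
5. Confirm that the reference shows both plateaus and that the control returns to baseline at low doses. Call the control silent only where it matches baseline, because silence depends on dose and effectors.
6. Fit four-parameter logistic curves. Since donors vary, compare log EC50 differences and maximum lysis ratios within each donor. Without a plateau, the fit is unreliable, so report top-dose lysis and the concentration shift at equal lysis.
7. Check the purity of an active control. Many weak Fc contacts acting together might explain its killing, but this is unproven, and about 0.5% glycosylated antibody could produce a similar shift.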